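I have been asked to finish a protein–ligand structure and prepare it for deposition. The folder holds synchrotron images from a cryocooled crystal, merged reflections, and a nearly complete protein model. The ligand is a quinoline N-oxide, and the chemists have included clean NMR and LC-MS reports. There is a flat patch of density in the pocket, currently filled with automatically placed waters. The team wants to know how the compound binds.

The natural first move is to make restraints from the chemists' drawing and refine. That would lock in a connectivity established only for the stock. The oxygen of a quinoline N-oxide can migrate to a ring carbon, apparently during collection, with the 2-quinolone the likeliest product. Only one heavy atom shifts, by about 2.6 Å, so the wrong model could still look tidy. Evidence for this is thin and gives no frequency, which means I need to look for myself.

I will clear those waters and calculate a difference map before building anything. If a ligand was ever refined there, I will use a simulated-annealing omit map. After orienting the fused rings by their outline and substituents, and excluding a flip, I can answer the question that matters most: which ring atom has oxygen density attached?

A trial refinement as the N-oxide should help. Negative density on oxygen alone would suggest loss. If it comes with a positive peak 1.2–1.4 Å from an adjacent carbon, I should suspect migration.

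In that case I will refine both isomers identically with separate restraints, using about 1.30 Å for N–O and 1.24 Å for lactam C=O. I will compare local residual peaks, oxygen B-factors against the ring, and hydrogen-bond partners, remembering that the lactam nitrogen is a donor. R-free is too blunt for this. A mixture needs density at both sites.

For the cause, I will compare early and late frames if completeness permits. Growth with dose would implicate X-rays, while no change would leave rapid or earlier conversion open. Chromatography of unexposed crystals could help, but intact mass cannot separate isomers.

I will deposit whichever species the map supports under its own chemical definition, reporting what was added and what was modeled. A relocated oxygen's contacts stay out of any potency argument. Oxygen on nitrogen means I keep the N-oxide, and an ambiguous map means I keep it with a stated caveat.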